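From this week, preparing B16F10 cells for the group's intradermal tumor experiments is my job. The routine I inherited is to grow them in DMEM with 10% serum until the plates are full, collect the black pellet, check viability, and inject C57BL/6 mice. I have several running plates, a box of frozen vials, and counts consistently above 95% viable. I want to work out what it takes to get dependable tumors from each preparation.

Black seems natural for a melanoma, but gray-to-white pellets give better tumors. At 80–100% confluence these cells darken and become dendritic, probably shifting toward a differentiated, slower-growing state. My counts only establish that they are alive.

I will therefore discard the running plates and start from frozen stock. I will split first at 50–60%, stay under 80% through three to five passages, and add dishes when I need more cells. I will look at every pellet, and a black one will mean thawing again, however good the viability.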